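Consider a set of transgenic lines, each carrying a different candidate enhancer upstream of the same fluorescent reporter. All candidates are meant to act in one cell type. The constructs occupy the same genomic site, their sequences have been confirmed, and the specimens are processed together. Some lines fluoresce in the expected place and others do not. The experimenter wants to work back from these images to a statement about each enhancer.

Co-stain every dark line for a target-cell marker independent of the transgene. This follows from how fluorescence arises. Given working detection, signal requires both that the target cells exist with their identity intact and that the enhancer acts in them. Darkness therefore means at least one condition failed. Matched sites, confirmed sequences and bright sister lines do not establish the first condition in the dark line. A normal marker pattern supports it, leaving undetectable enhancer activity as the explanation. If the marker is also missing, the second condition remains untested, so report the line as inconclusive.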